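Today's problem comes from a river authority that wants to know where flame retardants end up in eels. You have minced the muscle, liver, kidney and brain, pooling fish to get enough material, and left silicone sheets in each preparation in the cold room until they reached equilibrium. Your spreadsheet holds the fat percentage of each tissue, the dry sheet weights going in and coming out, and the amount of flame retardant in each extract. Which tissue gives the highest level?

Before you rank anything, look at those weights. The sheets came out heavier because they absorbed lipid, and that lipid brought flame retardant with it.

Could you allow for it from the fat percentages? No. In marine mammals, brain is fattier than kidney, yet you should expect it to add only about half as much weight. Could you use one average? That would erase differences between organs that can be twofold or greater.

So let every sheet supply its own correction. Divide its gain by its starting mass, m, and call that f. Then divide the blank-corrected amount by m(1 + Kf). K is your compound's partition coefficient between lipid and silicone, and 23 will do roughly if you lack one.

How much does this matter? Ignoring a 1% gain puts you almost a quarter too high. Gains of 0.3% and 0.6% distort a ratio by only about 7%, which matters in close rankings.

The mammal pattern is thinly supported, and eels may behave differently. Check your gains against blanks and replicates, then show the ranking before and after correction.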